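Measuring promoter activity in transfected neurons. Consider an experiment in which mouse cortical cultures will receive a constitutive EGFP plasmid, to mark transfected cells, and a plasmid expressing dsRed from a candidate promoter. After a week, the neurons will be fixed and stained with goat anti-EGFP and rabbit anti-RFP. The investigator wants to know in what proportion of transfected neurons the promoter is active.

The usual approach scores every green neuron with red staining as promoter-active, but one combination of goat anti-EGFP and rabbit anti-RFP turns EGFP-only cells red as well. If, as seems probable, the anti-RFP binds EGFP, the transfection marker itself supplies the apparent activity. Cells with dsRed alone stay red-only and reveal nothing amiss. Therefore, first stain an EGFP-only culture with all the antibodies and image it at the experimental settings. Should it show red, change the combination and confirm that the false signal disappears while dsRed remains detectable. Score the promoter only with a set that passes.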